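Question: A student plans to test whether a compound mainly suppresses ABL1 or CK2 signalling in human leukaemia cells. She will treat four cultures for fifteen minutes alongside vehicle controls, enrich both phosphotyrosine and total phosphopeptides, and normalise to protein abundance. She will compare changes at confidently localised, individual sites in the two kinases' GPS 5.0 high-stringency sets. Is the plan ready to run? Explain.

Model answer: Protein loss could mimic reduced phosphorylation, but normalising to abundance covers this.

The design asks strictly trimmed lists to distinguish two sources. Trimming can make lists converge when their highest-scoring members are shared. That is a possible reason why GPS 5.0 tyrosine kinases, even distantly related ones, overlap more at a 4% false-positive rate than at 15%, so that inhibiting one can appear to inhibit another.

Such convergence requires sites that both models can claim. ABL1 is a tyrosine kinase, whereas the CK2 model scores serines and threonines. Because the analysis counts individual residues, even a protein targeted by both contributes different sites to each set. The intersection is empty at every cutoff, and tightening cannot create a common core. She has no overlap between these two sets to minimise, and should proceed at high stringency as planned.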